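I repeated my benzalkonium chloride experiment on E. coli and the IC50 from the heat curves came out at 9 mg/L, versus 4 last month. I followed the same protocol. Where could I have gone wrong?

My best bet is a difference in the inoculum. Benzalkonium chloride binds to cells, so a denser inoculum leaves less per cell, and stationary phase cells tolerate it better than exponential ones. You may not have done anything wrong, though, since a twofold shift between runs is common in susceptibility testing.

Start by overlaying the untreated controls from both runs. An earlier rise this time suggests more viable cells, with each doubling time gained meaning roughly twice as many. A different slope or peak shape points to the medium or oxygen supply. If they match, suspect the dosing or analysis.

- The inoculum may have differed in density or age. Fix the preculture time, dilute to about 5 × 10⁵ CFU/mL, and confirm by plating.
- Less compound may have reached the cells. It adsorbs to glass, plastic and filters, especially from dilute solutions. Make fresh dilutions from a concentrated stock, avoid filtering them or making foam, and check whether the product is a 50% solution.
- A new medium batch may bind more of it or differ in pH, calcium or magnesium. Use one batch and the same fill volume throughout.
- The fit may be unstable. The dose response is steep, and 4 and 9 mg/L are only about one twofold dilution apart. Refit both runs with the same endpoint and time window, and compare confidence intervals.

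If that doesn't settle it, run the old and a fresh stock side by side on one culture, at 0, 2, 3, 4.5, 7, 10 and 15 mg/L, in duplicate if you have room. If the stocks agree, compare two inocula tenfold apart. Broth microdilution will do for both checks if channels are scarce.

Should the value stay high, restart from the freezer stock and streak for purity. For reporting, use the geometric mean and range of at least three independent runs, keeping both of these unless you find a definite fault.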